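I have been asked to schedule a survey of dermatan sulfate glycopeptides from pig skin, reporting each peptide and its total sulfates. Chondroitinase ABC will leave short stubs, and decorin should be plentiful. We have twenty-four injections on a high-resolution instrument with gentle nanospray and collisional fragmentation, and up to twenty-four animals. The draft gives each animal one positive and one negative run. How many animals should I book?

The answer is twelve only if both runs are needed. The pairing assumes that a group which is easily knocked off must already be missing when the molecule is first weighed. But making an ion and smashing it are separate events, and a fragile substituent often survives the first, probably because so much less energy goes in.

Here the fragments will understate sulfation, while the precursors may be nearly right. By treating them as equally damaged, I could give up half my biological replicates to obtain counts that I already had.

For trimmed chondroitin sulfate glycopeptides, loss is extensive in the collision cell but appears limited in gentle positive nanospray, so one run yields the peptide from fragments and the sulfate number from precursor mass. Dermatan sulfate is a close relative, which gives me grounds to hope for the same and reason to check.

I will make the first animal a positive-only pilot, near 1.8 kV and at 120,000 survey resolution. Its decorin precursors should carry roughly one sulfate per GalNAc, and species 79.9568 Da lighter should be minor or elute separately. If they fail, I will soften the source and retest. If they pass, I will book all twenty-four animals for one positive run each and count from the intact masses.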